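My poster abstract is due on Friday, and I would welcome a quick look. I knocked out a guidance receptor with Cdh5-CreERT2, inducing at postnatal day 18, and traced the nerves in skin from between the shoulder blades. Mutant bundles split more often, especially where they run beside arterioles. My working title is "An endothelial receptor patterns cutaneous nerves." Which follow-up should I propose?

The natural first move is to hunt for a signal from the arterioles, but your deletion probably reaches the nerves too. Their perineurial wrapping expresses VE-cadherin and recombines with this driver, and removing a receptor there can change how bundles split. Whether yours does so needs testing.

Retitle the poster around "Cdh5-expressing cells," naming both candidates. Then propose a Krt19-CreERT knockout, which hits perineurium while sparing skin vessels, and compare branching of reporter-marked nerves with controls. Similar splitting would implicate perineurium, though sparse deletion could hide it. Restore "endothelial" only after reproducing the phenotype with a verified perineurium-sparing driver.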